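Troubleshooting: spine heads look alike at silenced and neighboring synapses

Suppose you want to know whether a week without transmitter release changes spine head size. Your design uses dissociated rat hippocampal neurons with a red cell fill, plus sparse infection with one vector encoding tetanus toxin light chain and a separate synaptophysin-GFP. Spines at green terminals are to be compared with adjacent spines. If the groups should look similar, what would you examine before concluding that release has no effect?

The adjacent spines are being counted as active purely because their terminals are not green. In this culture system, many terminals lacking intact VAMP2 also lack visible GFP, and tightening the cutoff still leaves some among the controls. Any silenced inputs in that group narrow a true size difference and can conceal it.

Toxin might act where there is too little reporter to see, although this has not been tested. The terminals could instead be toxin-free and immature, poorly stained or dependent on another VAMP isoform.

To assess your neighbors:

1. Prepare toxin cultures and sisters infected with a virus expressing the reporter alone.
2. Stain both for intact VAMP2 and the presynaptic marker bassoon.
3. Make sure the stain works. Most toxin-free terminals should be VAMP2-positive, and green terminals in toxin cultures should be negative.
4. With VAMP2 hidden, choose GFP-negative neighbors exactly as you would for spine measurements.
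5. For each culture type, divide the number of VAMP2-negative neighbors by the number chosen. Repeat across several preparations.

A higher fraction in toxin cultures puts the neighbors in doubt but does not identify the cause. Closely matching, precisely estimated fractions allow you to keep them. An imprecise result does not clear them.

To replace neighbors that have not been cleared:

1. Infect toxin and reporter-only sister cultures at the same age, and image them at the same age.
2. Select spines in clear contact with a green terminal in each.
3. Compare head sizes between these two groups.

This excludes toxin from the controls and accounts for which neuron types the virus favors. It is a safeguard whose results have not been set beside those of neighbor controls, and it sacrifices pairing on one dendrite while allowing network activity to differ. If pairing is indispensable, require stimulated FM dye uptake at every control terminal. Otherwise, base your conclusion on the sister cultures.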